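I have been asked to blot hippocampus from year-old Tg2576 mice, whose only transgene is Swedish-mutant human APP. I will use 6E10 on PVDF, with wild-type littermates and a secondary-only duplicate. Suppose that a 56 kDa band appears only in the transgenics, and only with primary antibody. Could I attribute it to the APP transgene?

I would be naming a band from its size and its absence in controls. That goes wrong when the controls also lack a second source of signal at the same position, since both sources then pass as one.

In mice with human APP and human tau, this is a real concern. Tau-only brain can give a roughly 55 kDa 6E10 band, possibly by cross-reaction, so those models need a tau-only lane. My mice have no human tau, and differ from their littermates by just one transgene.

Wild-type is therefore the right comparison, and I will run the blot as planned. I could report the band as APP-dependent, with the usual work of distinguishing an amyloid-β assembly from an APP fragment still to follow.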